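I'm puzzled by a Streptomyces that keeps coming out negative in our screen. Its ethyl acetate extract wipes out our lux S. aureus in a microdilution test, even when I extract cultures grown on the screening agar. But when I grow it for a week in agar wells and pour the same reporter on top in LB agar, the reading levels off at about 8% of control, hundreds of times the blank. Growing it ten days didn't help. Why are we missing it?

The agar overlay is probably hiding it. In broth every reporter cell meets the compound, whereas in agar cells can die over the colony yet survive as a glowing rim at the wall. The reader sums the whole well, so that rim keeps it far above the blank. A hydrophobic, poorly diffusing compound would fit both the ethyl acetate extraction and the lack of improvement at ten days.

Image the plate's luminescence to look for rims, then repeat with the reporter in 100 µL of broth at 5 × 10^5 CFU/mL, alongside your usual overlay and a known nonproducer. Incubate humidified at 30°C and read at 24 and 48 hours. If your strain's wells go dark only with broth, switch the screen to broth.

If they still glow, the colony probably supplies less than your concentrated extract does. Titrate the extract back to one well's worth, and try tenfold less reporter. Also check a sterile well with equally bright neighbours to exclude light leakage, although 8% would be high for solid white plates.

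Meanwhile, count this strain as a hit on the strength of its extract and use it as a control. Don't loosen the cutoff to admit it, because nonproducers can dim the reporter that much through competition. In broth, call hits at or below the blank mean plus four blank standard deviations. Search your old data for similar plateaus and retest those isolates in broth too.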